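Differently prepared materials can have different optima, so one house setting will underrate some of them. Fat cells accustomed to 31 °C have extra respiratory capacity that is plain when they and their controls are tested at 31 °C, but can be invisible at the usual 37 °C.

Similarly, the repair enzyme APE1 cuts ordinary missing-base sites in DNA readily in standard buffer, while hardly touching those with a peptide attached. Lower the magnesium and pH, and these are slowly cut too. Neither effect is explained, but in both the default conceals something real.

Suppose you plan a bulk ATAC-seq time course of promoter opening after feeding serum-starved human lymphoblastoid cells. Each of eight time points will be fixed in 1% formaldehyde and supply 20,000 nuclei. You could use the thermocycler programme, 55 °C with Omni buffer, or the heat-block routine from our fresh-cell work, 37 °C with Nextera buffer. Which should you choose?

The second option assumes that treatment leaves a sample's preferences unchanged, and where that fails, signal is lost. Crosslinking is the counterpart of cold adaptation or the attached peptide, and at 37 °C subtle promoter opening could be overlooked. The remedy is specific to chromatin, however, and the two buffers perform alike.

Choose 55 °C. It gives fixed nuclei about 1.5 times the transcription start site enrichment, despite reducing it in native nuclei. The price is more mitochondrial reads and slightly lower enhancer coverage.

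1. Pilot both temperatures on one sample, since the evidence comes from a single line.
2. Combine 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA with 10 µL 2× Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
3. Incubate every time point at 55 °C for 30 minutes without shaking.
4. Reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, then purify.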